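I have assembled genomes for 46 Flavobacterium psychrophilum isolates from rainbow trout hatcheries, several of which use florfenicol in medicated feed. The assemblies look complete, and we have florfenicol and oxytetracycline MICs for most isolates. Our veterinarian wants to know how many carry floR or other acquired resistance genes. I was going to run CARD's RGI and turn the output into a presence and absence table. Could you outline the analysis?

Your species is poorly represented in CARD, so its gene variants may differ from the references. RGI normally shows only Perfect and Strict hits, and the bitscore cutoff for Strict can be so tight that a full-length floR with 99% protein identity is classed as Loose and hidden. If your hatcheries share such a variant, you could count zero carriers from excellent assemblies.

1. Run `rgi main` with `--include_loose` on every genome. This matters most. Do not substitute `--include_nudge`, which promotes hits of at least 95% identity regardless of length.

2. Filter protein homolog hits from all categories, starting at 80% identity or more and 80–120% of reference length. Confirm that each alignment spans most of the reference.

3. Those thresholds are unvalidated, so sort by identity and look for a gap between the many weak matches and the few close ones. Inspect intermediate hits and any whose `Best_Hit_Bitscore` is just under `Pass_Bitscore`.

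4. Run ResFinder on all 46 assemblies, keeping imperfect matches.

5. Count a gene as present when it is intact and both tools support it. Settle disagreements by aligning the reference directly to the assembly. Nearby mobility genes and GC content unlike the rest of the genome support acquisition.

6. Compare the calls with your MICs. Where resistance is unexplained, search the annotation and accessory genes, and list candidates separately. Agreement may be imperfect, since floR can occur without resistance and resistance without floR. Point mutations, such as those in gyrA, need their own analysis.

7. Give your veterinarian negative results as "not detected", with software versions, database versions and thresholds.

Evidence on how often genes are missed this way is thin, and cutoffs can change between releases. If you have a known carrier of a floR variant, check that your pipeline recovers it.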